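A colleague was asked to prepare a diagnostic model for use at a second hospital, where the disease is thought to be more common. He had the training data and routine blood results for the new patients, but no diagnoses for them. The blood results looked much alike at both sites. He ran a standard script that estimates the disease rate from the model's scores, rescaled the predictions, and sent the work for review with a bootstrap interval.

Most people would start as he did, with expectation-maximisation or confusion-matrix inversion, because neither needs new diagnoses. Both assume that predictors are distributed identically across sites within cases and within non-cases. Similar-looking blood results do not establish that, and small departures get amplified. If cases score 0.25 higher than non-cases on average, an unrelated shift of 0.025 resembles ten percentage points of prevalence. His bootstrap cannot expose this bias.

The essential revision is to measure prevalence from confirmed diagnoses. I would redo the work in this order.

1. Keep only patients whose ages were covered in training. Rescaling cannot rescue a model that ranks patients badly.

2. Take the prevalence π from recent, representative laboratory records, or test consecutive eligible patients whatever their scores. A 95% margin d requires n = 3.84π(1 − π)/d², or about 100 patients for ±10 points and 400 for ±5.

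3. Until results arrive, label the probabilities uncalibrated and see whether decisions change across plausible prevalences. The mean raw prediction is a rough guess that leans towards the training rate. Keep the script's answer only as a sensitivity analysis.

4. Convert each prediction p to q with logit(q) = logit(p) + logit(π) − logit(t), where t is training prevalence and logit(x) = ln[x/(1 − x)].

5. Compare calibration plots and deviance before and after conversion, preferably on held-out confirmed patients. Even the correct prevalence does not always help. If calibration stays poor, refit the intercept and slope on logit(p), or retrain.

6. Set the decision threshold on local data, since the old one may balance sensitivity and specificity badly.

The evidence for this advice comes mainly from simple dengue models in Southeast Asia. He can see how far it applies by comparing his estimate with the confirmed rate, which has its own sampling error and will need seasonal updates.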